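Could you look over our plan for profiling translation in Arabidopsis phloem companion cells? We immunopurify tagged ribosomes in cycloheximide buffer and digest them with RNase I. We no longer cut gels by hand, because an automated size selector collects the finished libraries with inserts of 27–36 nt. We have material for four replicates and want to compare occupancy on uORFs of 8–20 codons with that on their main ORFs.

Your instrument's 27 nt lower limit excludes vacant-A-site footprints, about 21–25 nt long, just as a manual cut would. They persist in cycloheximide and can be enriched near starts and stops, so your uORF ratios would probably read low, if only slightly.

Reset collection to inserts of 20–38 nt, allowing for adapters, and make sure earlier cleanups retain them. Confirm that the short reads are periodic, then compare per-codon uORF-to-main-ORF ratios with and without them. Rely on that measurement, since the enrichment evidence is mainly one lab's and others report mixed results.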